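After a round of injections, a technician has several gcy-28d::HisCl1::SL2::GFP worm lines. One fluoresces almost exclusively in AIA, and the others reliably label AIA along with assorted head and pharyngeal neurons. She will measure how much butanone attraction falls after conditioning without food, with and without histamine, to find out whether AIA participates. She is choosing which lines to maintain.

Each learning score reflects whichever neurons remain working. The cleanest line therefore measures the cost of losing AIA with its partners available, which may be zero if they compensate. Revealing its contribution can require a comparison with those partners silenced.

She should keep the broader lines, find one with a histamine-dependent defect, and knock down its HisCl1 in AIA using sense and antisense RNA. On histamine, calculate D = learning with AIA spared − learning in the parent line. A reliably positive D places AIA in the responsible circuit, provided a parallel GFP knockdown supports selective targeting.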